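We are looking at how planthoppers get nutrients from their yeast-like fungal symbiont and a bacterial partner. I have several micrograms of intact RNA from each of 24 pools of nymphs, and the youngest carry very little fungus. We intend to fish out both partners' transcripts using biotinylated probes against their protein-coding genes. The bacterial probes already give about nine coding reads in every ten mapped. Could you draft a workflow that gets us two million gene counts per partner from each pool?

The natural first move is to make one total RNA library per pool and capture both partners from it, trusting the washes to remove rRNA. For the fungus, that may leave mostly multimapping reads, many of them ribosomal. Only 20-30% of its reads may be usable, with the youngest nymphs doing worst, whereas prior poly(A) selection should give about half.

1. Split every extract before library construction. This is the decision that matters most. Capture the fungus from a poly(A)-selected portion and the bacterium from an unselected portion. You have enough RNA to avoid sharing a library. Any fungal transcripts of interest that lack tails will need the unselected route.

2. Build the fungal panel from the gene models you will quantify, as anything omitted will be largely absent. Check probes against insect and symbiont rRNA, and do not count genes overlapping it. The cause of carryover is unsettled, so this does not replace step 1.

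3. Estimate reads as count goal / (fraction mapping to the partner × fraction of those that are coding). Using a placeholder mapping fraction of 0.5, the bacterium needs 2 million / (0.5 × 0.9), or about 4.5 million. The selected fungal library needs 2 million / (0.5 × 0.45), or about 9 million. Without selection, mapping may fall too, and 2 million / (0.25 × 0.2) is 40 million. Add headroom for duplicates.

4. Pilot the pool with the least fungus. My figures rest on little evidence, and reports from other groups disagree, so your system may behave differently. Use a combined reference of all three genomes and tally the target, coding, multimapping and ribosomal proportions. Discarding multimappers here would hide the repeated rRNA genes. Update the depth, and if rRNA dominates, consider rebuilding with a fresh poly(A) selection.

5. After the full run, count detected genes in increasingly large subsets of reads. A curve that is still climbing means you are missing weakly expressed genes.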